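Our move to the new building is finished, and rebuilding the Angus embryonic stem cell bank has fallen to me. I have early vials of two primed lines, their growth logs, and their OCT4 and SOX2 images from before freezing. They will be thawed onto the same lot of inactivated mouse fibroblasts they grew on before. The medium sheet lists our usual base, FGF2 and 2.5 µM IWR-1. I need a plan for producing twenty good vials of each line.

Is there any reason to reopen the recipe? A supplement deserves retesting when the culture environment changes, because the signal it counters may have gone. IWR-1 appears to oppose WNT from feeders. On vitronectin with FGF2 and Activin A, bovine cells can retain OCT4 and SOX2 without it for at least four passages, unless WNT is deliberately activated. Not every lab finds this, so anyone making that switch should check by crossing withdrawal with a CHIR99021 challenge.

My cells, though, are going back onto the same feeders in the same medium. Under those conditions, leaving out IWR-1 would be expected to cost me both markers within four to five passages. The sheet applies as written, and I will do an ordinary expansion.

1. I will confirm the incubator's temperature and gas settings, then plate the feeders a day ahead and check that they have attached evenly.
2. I will prepare the usual medium with FGF2 and 2.5 µM IWR-1, and use it at every feed.
3. I will thaw each line separately, seeding with 10 µM Y-27632 to help survival.
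4. I will passage onto fresh feeders at the ratios and intervals in the logs, watching for slower growth or altered colonies.
5. At the last split, I will seed spare wells for OCT4 and SOX2 staining and compare them with the earlier images. I will also send samples for mycoplasma testing and karyotyping.
6. I will freeze twenty vials per line, recording the passage number, feeder lot and medium.
7. I will thaw one vial from each batch to confirm recovery before releasing the bank.

If growth and staining match the records and the other checks are clear, the job is done. IWR-1 goes on this week's order in the usual quantity.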